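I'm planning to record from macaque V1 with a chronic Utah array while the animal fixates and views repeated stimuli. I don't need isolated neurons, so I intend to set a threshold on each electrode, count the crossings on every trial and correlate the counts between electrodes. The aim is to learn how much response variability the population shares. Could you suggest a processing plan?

Save the continuous voltages and whiten them across channels before you threshold. Without that step, many crossings in this preparation coincide within ±0.5 ms, despite the 400 μm electrode spacing, and count correlations are broadly higher. A likely reason is that shared background voltage carries several electrodes over threshold at once.

Start with a 300 Hz third-order Butterworth high-pass, run forward and backward, and subtract the across-channel median to obtain X. Don't count on that subtraction alone. Decompose the channel covariance as C = EΛEᵀ and build W = EΛ^(−1/2)Eᵀ, regularizing eigenvalues near zero. Mark 3σ crossings in WX, estimate C again from X without those events, and apply the updated W to all of X.

Now detect crossings at 6σ of the whitened background and align each to its local minimum. Discard deflections beyond 20σ, and keep the lower of any two minima within 0.2 ms.

Expect the coincidences to largely disappear and the correlations to fall, while most channels keep their firing rates and waveforms. Use these events for your trial counts.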